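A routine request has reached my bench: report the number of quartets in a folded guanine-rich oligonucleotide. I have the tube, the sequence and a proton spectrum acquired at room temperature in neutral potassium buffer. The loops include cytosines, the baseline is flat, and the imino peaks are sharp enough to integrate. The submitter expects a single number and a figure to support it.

Sharp peaks tell me only about the protons I can see. With cytosines in the loops, a C•C pair might rest on a terminal quartet and shuttle between charge states. That can broaden away the entire quartet's imino signal, so a four-layer stack would pass for a tidy three-layer one.

My instinct is to cool the probe, but I cannot count on stopping the loop motion that way. Changing pH shifts the protonation balance directly. I will keep the sample folded, skip any reannealing, and record at 25 °C from pH 4.5 to 9.4, including 5.0, 5.8, 6.5, 7.2 and 8.3.

The most complete imino spectrum will probably lie below 6. There I will sum one conformer's Hoogsteen imino area, divide by its typical one-proton area, and divide again by four. Cyclic H1–H8 NOEs should confirm each layer.

How often folds behave like this is unclear, so my figure will show the whole series. I will quote the number for neutral conditions only if the aromatic conformer ratios and remaining fingerprint hold throughout.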